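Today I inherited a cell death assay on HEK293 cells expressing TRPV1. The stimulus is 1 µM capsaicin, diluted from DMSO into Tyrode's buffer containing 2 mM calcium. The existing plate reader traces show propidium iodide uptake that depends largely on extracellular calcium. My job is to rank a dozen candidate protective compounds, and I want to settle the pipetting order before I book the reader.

A greasy stimulus and calcium-dependent death make me wonder whether calcium should go in last. That helps with farnesyl pyrophosphate, which can precipitate in calcium-containing buffer, probably leaving less for the cells. With that lipid I would allow 10 minutes in calcium-free saline and then add CaCl₂ to 2 mM.

My stimulus, though, is capsaicin. It has no pyrophosphate group, is essentially uncharged at this pH, and stays dissolved at 1 µM in Tyrode's. Calcium isn't taking it out of solution, so withholding calcium would recover nothing.

I'll keep the cells in complete Tyrode's with propidium iodide throughout. They will get the candidates for 20–30 minutes, followed by a baseline reading, and then capsaicin will start the reaction. I'll follow the same time course as the existing traces and divide each well by its own baseline. Each plate needs vehicle wells, capsaicin-only wells and candidate-only wells, all with matched DMSO. Then I can rank the compounds by how much they reduce dye uptake.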